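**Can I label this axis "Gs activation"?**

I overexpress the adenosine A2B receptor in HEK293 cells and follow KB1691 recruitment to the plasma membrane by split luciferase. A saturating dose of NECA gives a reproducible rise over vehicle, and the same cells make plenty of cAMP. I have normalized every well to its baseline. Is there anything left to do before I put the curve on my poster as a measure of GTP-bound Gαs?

**Best answer:** KB1691 recruitment also reports Gq/11 activity, and A2B activates both Gs and Gq/11 at the plasma membrane. Your curve therefore overstates Gs, and making cAMP does not establish sensor specificity.

Repeat the assay after 30 minutes at 37°C with 1 µM YM-254890, a Gq/11 inhibitor, keeping it in the wells while you read. Normalize to baseline as before, then subtract vehicle wells that also received inhibitor. The remaining response is what you can label Gs. Run a matched 0.1% DMSO set alongside to see how much depended on Gq/11.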